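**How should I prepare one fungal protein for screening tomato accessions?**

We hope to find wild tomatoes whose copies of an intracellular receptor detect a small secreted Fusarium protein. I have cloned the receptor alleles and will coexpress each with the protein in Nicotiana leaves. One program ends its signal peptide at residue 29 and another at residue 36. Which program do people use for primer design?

**Best answer:** Do not let either program choose for you. Their disagreement, and a site as distant as 36, make the boundary doubtful. A slightly excessive cut can erase recognition, so every accession would look negative. An uncut protein can work well, although certain effectors need trimming.

Clone the full open reading frame and test it beside versions lacking 20, 25, 29 and 36 residues, each given a start codon. Keep the vector constant and include receptor-free controls. If space is short, prioritise full length and the 25-residue deletion.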